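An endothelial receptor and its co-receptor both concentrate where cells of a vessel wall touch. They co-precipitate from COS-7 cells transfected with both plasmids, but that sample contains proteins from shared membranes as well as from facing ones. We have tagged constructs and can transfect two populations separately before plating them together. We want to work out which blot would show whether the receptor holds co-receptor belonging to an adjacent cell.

Call the receptor R and the co-receptor C, and let a slash separate two cells.

1. A spanning complex might be R/C, or might require RC/C.
2. Without endogenous C, mixing singly transfected cells permits only R/C. A negative, however repeatable, leaves RC/C untested.
3. Receptor cells therefore need C too, but recovered C then has an ambiguous origin.
4. Hence use differently tagged copies. Mix R + C1 cells with C2 cells, precipitate R, and measure C2 divided by recovered R.

Signal above bait-free, C2-free and pooled-lysate controls supports association across cells. How often C1 is needed is unknown, so test with and without it.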